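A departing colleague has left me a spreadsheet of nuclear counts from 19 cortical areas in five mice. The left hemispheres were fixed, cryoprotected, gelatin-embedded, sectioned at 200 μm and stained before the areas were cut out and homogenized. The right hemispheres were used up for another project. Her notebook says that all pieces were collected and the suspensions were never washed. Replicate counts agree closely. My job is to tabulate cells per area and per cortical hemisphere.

I need to multiply these counts by about 1.4 before presenting them as absolute numbers. Cortex sectioned and subdivided like this can yield only 70-75% of the nuclei it would give if homogenized whole, so a plain column sum is likely to be well short.

Her careful notebook doesn't change that. The deficit can occur without washing and with every visible piece accounted for. Tight replicates say nothing about material that never entered the tube. The blade itself should cost only a few percent, and the rest probably accumulates during trimming and transfers, though I can't assign it to particular steps.

Ideally I'd use each animal's unsectioned right cortex as its reference. Those are gone, so I have to borrow a factor. That is reasonable for mouse cortex at this thickness, with this embedding and this many areas. I wouldn't carry it over to a larger brain, another thickness or a coarser dissection.

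I'll keep the raw columns, add columns multiplied by 1.4, total them within each mouse, and then average. The factor is thinly supported, so I'll also show values at 1.25 and 1.6 as a minimum allowance, separate from variation between mice. The legend will call these estimates based on a borrowed factor. It will explain that I assume equal proportional loss across areas and cell types, which leaves percentages unchanged and can't fix selective loss.

I'll also request a few mice for calibration. In each, I'll count one cortex whole and put the other through her exact procedure, matching outer borders and white matter removal. I'll homogenize the pooled areas in known volumes and sample directly from the grinder. Assuming the sides are symmetric, intact total divided by regional sum gives each animal's factor. If those factors agree, and the intact totals fit independent counts with the same boundaries, I'll replace 1.4 with our own value.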